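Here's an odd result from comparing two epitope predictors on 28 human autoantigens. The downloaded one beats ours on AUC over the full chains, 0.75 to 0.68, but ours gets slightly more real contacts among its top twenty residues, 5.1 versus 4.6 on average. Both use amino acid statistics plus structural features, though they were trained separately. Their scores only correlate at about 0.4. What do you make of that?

Most likely, the downloaded predictor is better at rejecting buried residues, while the two are about equally good at picking surface candidates. Full-chain AUC rewards ranking all those easy negatives correctly, whereas the top twenty tests only the best guesses. A correlation of 0.4 is plausible because different reference sets and smoothing radii can turn similar ingredients into quite different scores.

I would make three checks.

- Recalculate AUC and correlation using only residues above about 20% relative accessibility. If the AUC gap persists, theirs ranks the wider surface better. If it closes, burial explains it, so check your reference set. If yours spatially sums log-odds built against surface residues only, try rebuilding with buried residues included. That captures surface-versus-core composition, which full-chain AUC rewards. A neighbour-count term may help too, but is unlikely to replace that signal fully.

- Bootstrap the paired differences across antigens. Half a contact over 28 proteins could easily be noise or come from two lucky patches.

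- Look for these antigens or close homologues in both training sets, and repeat the comparison without them, since overlap could flatter either model.

The disagreement makes a combination worth trying. Convert each model's scores to percentile ranks within each antigen and average them equally, as 28 cases is too few for much tuning. If you are choosing residues to mutate, judge all three by top-twenty contacts, and keep yours unless another clearly wins.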